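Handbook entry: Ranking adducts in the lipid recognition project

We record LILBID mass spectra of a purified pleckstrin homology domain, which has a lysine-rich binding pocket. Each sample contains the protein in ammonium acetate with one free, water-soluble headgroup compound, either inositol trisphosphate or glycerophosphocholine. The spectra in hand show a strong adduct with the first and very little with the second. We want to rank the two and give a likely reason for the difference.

1. Identify what is binding. Charge is a poor guide to lipids remaining on nanodisc scaffolds, where anionic and zwitterionic dioleoyl lipids tie, perhaps because contact is mainly through tails. These samples contain neither scaffold nor tails, so ordinary electrostatic reasoning applies.
2. Match concentrations and laser energy, because both affect adduct intensity.
3. Calculate bound signal divided by bound plus free protein signal, which corrects for overall intensity.
4. Rank inositol trisphosphate higher, as usual. Its phosphates can form salt bridges and hydrogen bonds in the basic pocket.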